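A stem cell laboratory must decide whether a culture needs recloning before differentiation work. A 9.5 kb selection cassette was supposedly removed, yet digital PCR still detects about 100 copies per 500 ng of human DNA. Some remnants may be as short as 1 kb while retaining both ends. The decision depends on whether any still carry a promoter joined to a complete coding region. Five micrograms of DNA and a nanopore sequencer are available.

Reads from such rare elements descend from a handful of molecules copied through dozens of cycles, so losing the long ones could falsely clear the culture. Compounding guessed gains of 1.9 and 1.5 over forty cycles predicts a 10,000-fold excess of short products and seems to demand size fractionation. That estimate is far too pessimistic for short, purified rounds, which can retain roughly 0.7 to 10 kb without spending scarce DNA on fractions.

Begin with six independent 50 µl LongAmp Taq reactions, each containing 500 ng. Pre-amplify with outer primers for six cycles and clean with 1.0× beads. Tag both ends in two cycles, using nested primers bearing unique molecular identifiers (UMIs) and universal tails. Clean with 0.9× beads in a buffer favoring fragments above 1.5 to 2 kb.

The decisive stage follows. Amplify all the tagged product with universal primers for ten cycles, extending for ten minutes at 65°C. Purify with 1.0× beads, elute in 30 µl, and seed fresh mix with 10 µl. Continue until four rounds are complete. Renewed reagents and removal of primer artifacts probably explain why long products persist.

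Look for bands across the range, remembering that brightness reflects mass. Calculate ligation input as fmol ≈ 1,515 × ng / mean length in bp, and sequence with filters admitting the shortest remnant. Group reads by UMI pair, reject chimeric pairings, and aim for about 15 reads per consensus. Merge similarly sized sequences above 99.5% identity, since pre-amplification gives one template several UMIs. Only recurrence across reactions indicates multiple original copies.

Support for this schedule is limited, so compare deduplicated lengths with a small limiting-dilution set and fractionate only if long products are missing. A complete expression unit argues for recloning. Its absence is weaker evidence, because only about one copy in ten is recovered, primer mismatches cause dropouts, and a preserved size range does not guarantee unbiased proportions.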